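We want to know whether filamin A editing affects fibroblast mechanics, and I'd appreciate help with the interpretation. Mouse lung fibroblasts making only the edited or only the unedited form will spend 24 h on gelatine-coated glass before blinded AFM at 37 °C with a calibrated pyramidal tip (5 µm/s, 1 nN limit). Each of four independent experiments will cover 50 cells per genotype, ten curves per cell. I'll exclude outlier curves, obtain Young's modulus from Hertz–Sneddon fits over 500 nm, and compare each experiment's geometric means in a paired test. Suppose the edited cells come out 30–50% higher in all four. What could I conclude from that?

The comparison rests on four independent experiments, each reduced to one value per genotype, which is the right level of replication. Blinding and identical probing conditions make the relative values meaningful, provided the outlier rule is also applied blind.

Cell moduli are usually skewed to the right, so could the choice of summary create the difference? A few very stiff cells can inflate an arithmetic mean, but your geometric mean damps their influence and, for roughly log-normal data, sits close to the median. With 50 cells per group, a few extremes are very unlikely to produce a 30–50% shift in the same direction four times. Ratios all within that range would also be clearly significant in a paired t-test on the logged values.

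You could conclude that fibroblasts making only edited filamin A are stiffer than those making only the unedited form, with an apparent Young's modulus about 1.3 to 1.5 times as high under these conditions. Report the four paired values and the ratio with its confidence interval.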